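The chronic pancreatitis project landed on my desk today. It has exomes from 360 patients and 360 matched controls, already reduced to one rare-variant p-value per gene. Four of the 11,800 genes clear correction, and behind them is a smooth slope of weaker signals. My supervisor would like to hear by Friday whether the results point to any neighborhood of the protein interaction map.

My first instinct is to feed HotNet2 the four hits and let diffusion find their partners. That won't work, because cold genes gain too little heat, and four inputs may not even run. Any gene I hope to recover needs to be on my list already.

Why not a hundred, then? Most would be null, some would be neighbors by chance, and I could end up with more false members than real ones. The local false discovery rate curve won't settle it either, as its inflection is unstable with data like these.

So I'll fix the rule now. I'll adjust all 11,800 p-values by Benjamini–Hochberg and keep network genes below 0.5. Should that leave fewer than 20, which is likely, I'll use the top 20 in the network by raw p-value. Their heat will be −log p, with zero elsewhere.

On Friday I'll show all four δ thresholds, plus any strong hit left unconnected. Twenty is only a practical floor from simulations, so I'll also queue label permutations, reselecting genes each time.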